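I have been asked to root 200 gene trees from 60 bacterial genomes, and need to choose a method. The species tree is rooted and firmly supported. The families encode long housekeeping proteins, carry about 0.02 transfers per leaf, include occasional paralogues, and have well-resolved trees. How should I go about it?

The obvious concern is a shaky reference, but this species tree is solid.

Reconciliation, the usual choice, picks whichever history costs least, and a contest like that probably becomes unreliable when one flexible event can excuse any candidate. In gene trees the event is transfer. Where it abounds, roots slide toward the tips, and minimal ancestor deviation rooting does better, as it also does on error-ridden trees.

That takes many transfers or poor trees, though. I have about one transfer per fifty leaves, comfortably under the rough limit of 0.05, and good resolution. These are the conditions in which reconciliation is the better method.

So I'll root by parsimonious reconciliation, entering the costs that suit any such rooting job: loss 1, duplication 2 and transfer 5. I'll score every branch as a candidate and report the cheapest root for each family.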